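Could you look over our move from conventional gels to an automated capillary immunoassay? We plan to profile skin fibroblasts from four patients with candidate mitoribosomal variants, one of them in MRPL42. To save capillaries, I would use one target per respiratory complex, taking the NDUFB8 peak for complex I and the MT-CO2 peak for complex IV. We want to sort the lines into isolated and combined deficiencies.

Budget for two additions. Run nuclear-encoded COX4 in its own capillaries, using the same lysates, and assay complex IV activity in every line and control. On conventional immunoblots, fibroblasts partly lacking MRPL42 retain normal-looking MT-CO2 despite deficient complex IV, while COX4 falls. Your instrument also measures subunit abundance, so a normal peak cannot demonstrate a working enzyme, and you could misfile a combined deficiency under complex I alone. Sort the lines when all three complex IV readings are in, and keep each variant under consideration meanwhile.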